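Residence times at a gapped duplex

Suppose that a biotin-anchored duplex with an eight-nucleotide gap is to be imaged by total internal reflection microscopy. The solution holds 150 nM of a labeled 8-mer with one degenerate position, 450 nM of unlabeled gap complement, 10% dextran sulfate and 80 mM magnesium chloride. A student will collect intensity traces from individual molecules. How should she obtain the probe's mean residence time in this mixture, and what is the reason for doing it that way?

She should measure it with the competitor present. The familiar model, in which competitor merely fills vacant gaps, predicts fewer visits of unchanged length. Yet matched competitor can make measured visits markedly shorter in this setting, with no designed toehold. Support is limited and laboratories differ in their results, so she must check her own sample.

She records dwells, event frequency and localizations without competitor, then across separate titrations of matched and single-mismatch competitor that include 450 nM. The mismatch should suppress binding much less. Where two exponentials are needed, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the event fractions. Counts alone cannot answer her question, since they combine frequency and duration.

Why dwells shorten is not known. The competitor might actively evict the probe, or might stop rapid rebinding that disguises several visits as one. Neither explanation is established, so shortening would leave the intrinsic lifetime undetermined.

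Steady dwells with declining binding justify the blocking model over that range. If dwells decline, she reports the mean at 450 nM.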